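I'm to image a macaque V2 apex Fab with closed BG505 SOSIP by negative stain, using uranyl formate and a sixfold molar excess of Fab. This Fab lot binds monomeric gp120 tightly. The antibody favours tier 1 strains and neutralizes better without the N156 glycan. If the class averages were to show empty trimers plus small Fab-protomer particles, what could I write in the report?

Dead Fab is the obvious worry, but this lot binds gp120.

What bothers me more is offering a single epitope inside a compact assembly. Whatever is packed around a site can make it seem absent. Huntingtin clumps look hollow with one antibody and solid with another, probably because the first epitope is less available inside.

Here the surrounding protomers could block V2, leaving only strays to bind. I'd undercount trimer binding and be tempted to write "Fab dissociates Env".

I could report only that no bound closed trimers were seen. The Fab may want an occluded-open trimer, spread but still assembled, and its N156 behaviour is my cue to try N156Q in an otherwise stabilized construct. That can make complexes visible, though few Fabs have been tried. In BG505, N156D nearly abolishes PGT145 binding and increases non-native particles, so I'll check my mutant's binding first and consider 2G12 plus size exclusion if it's weak. Either way, I'll confirm intact trimers by EM before adding Fab.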